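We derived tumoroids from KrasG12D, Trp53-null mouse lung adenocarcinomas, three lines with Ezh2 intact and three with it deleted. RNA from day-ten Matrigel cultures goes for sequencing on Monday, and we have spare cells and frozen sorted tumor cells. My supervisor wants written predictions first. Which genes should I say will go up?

Predict increases in lung-lineage genes such as Foxp2, with Hox clusters silent in both genotypes. Hox genes are tempting because they are classic Polycomb targets, but in this model they rise in monolayers and stay off in tumoroids and tumors. Null tumoroids lose most H3K27me3 peaks yet keep the mark at Hox, Sox and Nkx promoters, which probably explains the silence.

Write down how you will test this:

1. Confirm deletion by blotting for EZH2 and global H3K27me3. Hox expression cannot serve as your positive control.
2. Inspect absolute Hox counts before filtering. Call silent genes unexpressed and ignore their fold changes.
3. Compare null with intact samples separately for tumoroids and sorted tumor cells.
4. Map H3K27me3 in your spare tumoroids. Shortlist genes that rise in both systems (log fold change above 0.5, FDR below 0.05) and whose peaks vanish or fall at least twofold.
5. Restore EZH2. The wild-type enzyme should repress a methylation-dependent target, while a catalytically inactive mutant should not.

This prediction rests on one mouse model, so recheck it if you change tissue.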